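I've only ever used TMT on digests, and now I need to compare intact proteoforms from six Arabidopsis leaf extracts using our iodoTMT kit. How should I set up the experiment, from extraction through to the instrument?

The big difference is that iodoTMT labels cysteines, so cysteine-free proteoforms can be identified but not quantified. Check your favorite proteins first, using their mature sequences without transit peptides. If they qualify, I'd run one sixplex aimed below 30 kDa, after piloting one extract.

- Grind about 200 mg of leaf per sample in liquid nitrogen and precipitate with cold 10% TCA in acetone to limit proteolysis. Wash with acetone until pale, and avoid overdrying.
- Redissolve in 6 M guanidine, 50 mM HEPES and 1 mM EDTA at pH 8. Run the BCA now, after precipitation losses and before reductant, and take 100 µg each at about 1 mg/mL.
- Reduce with 5 mM TCEP for an hour at 37 °C. Add one 0.2 mg vial of tag in 10 µL methanol, incubate for an hour at 37 °C in the dark, and quench with 20 mM DTT for 15 minutes.
- Check a desalted aliquot of each for 329.23 Da per cysteine, because partial labeling splits a proteoform across several masses. Pool equal amounts, keeping half of each in reserve.
- Clean up by methanol/chloroform and collect three or four fractions below 30 kDa by PEPPI, then remove the SDS. This excludes the Rubisco large subunit, though the small one will remain prominent.
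- Load 0.5 to 1 µg on C4 or PLRP-S at 50 °C, with a 90-minute gradient of roughly 15 to 55% acetonitrile in 0.1% formic acid.
- On an Orbitrap, start at 120,000 resolution for MS1 and 60,000 for MS2. Pair an identification scan (CID at 25%, or alternatively ETD or HCD near 25%) with a reporter scan (HCD at 80%, starting at m/z 110). Unlike peptides, intact proteins release reporters poorly at sequencing energies, so a single stepped HCD scan at 30/40/50% can leave most with missing channels.

Even with two scans, plan on complete reporters for only a little over half of your cysteine-containing identifications. The best energy may differ on your instrument, so count six-channel rows in the first pooled run and adjust before running the rest.

Search with TopPIC or ProSight, fixing the tag on cysteine and allowing truncations and N-terminal acetylation. If your targets lack cysteine, or you want the broadest coverage, run the six extracts label-free in randomized duplicates instead.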